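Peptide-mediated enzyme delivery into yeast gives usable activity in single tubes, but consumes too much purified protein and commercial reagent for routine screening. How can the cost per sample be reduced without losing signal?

Shrink the delivery volume while keeping concentrations the same, and recover the signal with a more sensitive assay. Going from 200 to 20 µL cuts both protein and reagent tenfold, whereas diluting them often makes uptake fall sharply.

I would work in this order:

1. Improve the readout. For β-galactosidase, for example, replacing ONPG with MUG or a chemiluminescent substrate usually gains at least tenfold in sensitivity. Lyse in a small volume and assay most of it.
2. Miniaturise the incubation. Pellet log-phase cells in PCR or V-bottom polypropylene plates and resuspend directly in 20 µL of complexes. Seal well and keep the cells suspended. Try two and four times the usual cell density too, since much of the enzyme normally stays in the supernatant.
3. Optimise buffer and growth phase, which costs almost nothing. With Xfect in Candida utilis, cells harvested below OD600 1 and suspended in salt-free 10 mM MES, pH 6.0, can give roughly two to three times the signal of mid-log cells in PBS. Other yeasts and peptides may differ, so compare with your current conditions.
4. Titrate protein and peptide together. Test full, half and quarter doses of each in a grid, with matching enzyme-only controls. Choose the cheapest combination that stays well clear of its control on separate days.
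5. Cut handling losses. Use low-binding plastic, single-use enzyme aliquots and one master mix with about 10% excess. Put 0.1 mg/mL BSA in the assay buffer, but leave it out during complex formation, where it competes for peptide.
6. Replace whichever ingredient still dominates the bill. Bulk synthetic carrier, such as Pep-1, is usually much cheaper per reaction than a kit, though its ratio will need optimising. If protein costs more, make one large His-tagged batch in E. coli.

If the signal drops on scaling down, run a known amount of enzyme through the same plate without cells. Poor recovery points to adsorption or inactivation, while good recovery points to mixing, lost pellets or uptake. If uptake is limiting, mild DTT pretreatment may help, at some cost in viability. Zymolyase is unlikely to repay the effort, at least with Xfect, which delivers into intact S. cerevisiae and C. utilis about as well as into spheroplasts.

Before screening, compare the final format with your original tubes after an external protease treatment, so that you know the signal you preserved comes from internalised enzyme.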